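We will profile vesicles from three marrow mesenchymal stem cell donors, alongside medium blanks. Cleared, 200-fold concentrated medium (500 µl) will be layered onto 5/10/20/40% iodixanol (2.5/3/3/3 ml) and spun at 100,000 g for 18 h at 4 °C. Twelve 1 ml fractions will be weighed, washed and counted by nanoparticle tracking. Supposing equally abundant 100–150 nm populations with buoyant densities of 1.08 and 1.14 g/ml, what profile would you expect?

A vesicle loaded on top starts in medium lighter than itself and sinks until its surroundings match its density. In the usual sucrose-buffered diluent, the four layers are roughly 1.05, 1.08, 1.13 and 1.22 g/ml, and diffusion softens their boundaries overnight. Both populations therefore have a resting place within the tube.

The first concern is whether they arrive in time. A 100 nm vesicle that is 0.03 g/ml denser than the cold surrounding medium moves at roughly 2 cm per hour at 100,000 g. It slows as it approaches its own density, but has only about 3–7 cm to travel. Migration would have to be several times slower for 18 hours to be inadequate. Meanwhile, the vesicle is cold and in nearly iso-osmotic medium, so it should keep its size and density without the shrinkage that a concentrated sucrose gradient causes.

The second concern is the wash after collection. A dense vesicle left in its own fraction is neutrally buoyant and would not pellet, but roughly tenfold dilution in PBS restores a clear density difference for both populations. Some will be lost or will aggregate, which can shift the relative counts. Erasing a peak would require nearly complete, selective loss, which is unlikely for vesicles of similar size handled alike. Washing also removes most of the iodixanol that would otherwise alter viscosity and apparent size during tracking.

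The expected profile is two separate peaks of broadly similar area, both with diameters around 100–150 nm. Counting from the top, the 1.08 g/ml population should lie around fractions 4–6 and the 1.14 g/ml population around fractions 8–9, with a trough between them and little corresponding signal in the blanks. The lighter band may be broader and lower because the gradient is shallower there. A saline diluent would move both about a fraction deeper, so the weighed densities should be used to assign the peaks.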